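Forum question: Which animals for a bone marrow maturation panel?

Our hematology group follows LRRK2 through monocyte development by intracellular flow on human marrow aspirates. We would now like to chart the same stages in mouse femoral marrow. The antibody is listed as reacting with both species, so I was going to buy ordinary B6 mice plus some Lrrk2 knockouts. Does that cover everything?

Best answer: Add JAX 012466, a BAC transgenic making extra normal mouse Lrrk2 under the gene's own promoter, and chart your stages in that strain. Ordinary B6 cells may look just like knockouts whichever clone you buy, since cultured macrophages run about fivefold lower in mice than in people. The transgene roughly closes that gap.

At each stage, take transgenic median fluorescence minus that of knockouts stained alongside. Evidence is thin, so first try marrow from both strains and a few nontransgenic littermates. Present the chart as overexpression data, which may not mirror normal development.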